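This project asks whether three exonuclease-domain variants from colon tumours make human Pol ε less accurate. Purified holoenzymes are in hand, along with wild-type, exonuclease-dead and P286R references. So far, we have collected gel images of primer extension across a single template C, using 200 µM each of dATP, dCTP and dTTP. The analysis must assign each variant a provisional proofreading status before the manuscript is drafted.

**Primary evidence.** Proofreading status will rest on new substrates containing one A, G or T, each assayed without the matching nucleotide. The existing images can flag only strong mutators resembling P286R. At C, wild type misinserts predominantly A and rivals exonuclease-dead bypass, so a defective variant could appear normal.

**Reactions.** Enzyme inputs will be normalised to synthesis with all four dNTPs. Test reactions will contain 200 µM of each supplied nucleotide and a 300-fold excess of primer-template. We will quench samples after 60, 120, 180 and 240 seconds at 37 °C.

**Endpoint.** Bypass is 100 × full-length / (full-length + stalled), ignoring unused primer. Time points will be averaged when products accumulate, primer stays abundant and bypass is level. Rising bypass will trigger a rerun with less enzyme.

**Interpretation.** Because this pattern is not consistent across laboratories, a substrate will count only after it distinguishes our wild-type and exonuclease-dead references. Variants repeatedly exceeding wild type there will be classed as probably proofreading-impaired. We will not infer tumour mutation rates.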